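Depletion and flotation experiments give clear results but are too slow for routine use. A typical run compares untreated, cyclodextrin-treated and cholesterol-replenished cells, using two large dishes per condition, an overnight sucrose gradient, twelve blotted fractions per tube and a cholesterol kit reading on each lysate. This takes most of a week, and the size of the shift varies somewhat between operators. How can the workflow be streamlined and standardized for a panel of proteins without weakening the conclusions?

I would keep the full gradient as a one-time validation and run the panel on small gradients with pooled fractions. Try a 2 to 5 ml iodixanol step gradient, typically two to four hours at about 200,000 g, starting from one dish per condition. Blot all twelve fractions once to confirm that it matches your sucrose results, then collect fixed light, intermediate and dense pools. All three conditions now fit on one gel.

Multiplex fluorescent antibodies or cut membranes by size, and freeze aliquots so one preparation serves the whole panel. Keep the repletion arm and cholesterol measurements, but assay frozen lysates together on one plate.

During validation, also measure membrane phosphatidylcholine and sphingolipids per milligram of protein in each condition, by thin-layer chromatography or mass spectrometry. Cyclodextrin removes these too in some systems, though not all, and added cholesterol may rescue by compensating. If they fall, report shifts as cyclodextrin-sensitive and reversed by cholesterol loading, unless lowering cholesterol another way reproduces them.

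Operator variation most likely arises during extraction. Fix the detergent-to-protein ratio, time on ice, homogenization strokes, confluence and cyclodextrin volume. Have operators process one split cell pellet to see whether their differences arise before or after harvest.

Load equal proportions of each pool and report the percentage floating, with flotillin or caveolin and transferrin receptor as controls and preset acceptance limits. Use three independent preparations, each handled throughout by one person.

If that is still too slow, screen by cold Triton soluble versus insoluble separation and confirm hits by flotation, since cytoskeletal proteins also pellet. Return to twelve fractions for subtle shifts, which pooling can hide.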